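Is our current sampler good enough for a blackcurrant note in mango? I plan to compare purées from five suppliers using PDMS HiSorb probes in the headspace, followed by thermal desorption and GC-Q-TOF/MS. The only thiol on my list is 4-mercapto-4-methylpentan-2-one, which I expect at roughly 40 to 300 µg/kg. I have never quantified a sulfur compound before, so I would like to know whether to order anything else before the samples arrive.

The detail that settles this is which thiol you want. Yours is a heavier one, and a PDMS probe measures it in mango purée at tens to hundreds of µg/kg.

The thiol that causes trouble is methanethiol. Steel-cored HiSorb probes can miss it in spiked mango purée even at hundreds of µg/kg. For that compound, the default is a thin-film SPME device with one glass-jacketed PDMS stir bar, checked with spikes in your own matrix because results differ between labs. That miss does not extend to every thiol, and methanethiol isn't on your list.

Weigh equal portions of purée into vials, add your internal standard, and seal them. Expose a conditioned probe to each headspace for 120 minutes, holding the temperature the same throughout, and desorb as you normally would. Prepare standards in purée that bracket 40 to 300 µg/kg, include an unspiked portion, and run replicates for each supplier.

You don't need to order another sampler. Go ahead with the PDMS probes you have.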